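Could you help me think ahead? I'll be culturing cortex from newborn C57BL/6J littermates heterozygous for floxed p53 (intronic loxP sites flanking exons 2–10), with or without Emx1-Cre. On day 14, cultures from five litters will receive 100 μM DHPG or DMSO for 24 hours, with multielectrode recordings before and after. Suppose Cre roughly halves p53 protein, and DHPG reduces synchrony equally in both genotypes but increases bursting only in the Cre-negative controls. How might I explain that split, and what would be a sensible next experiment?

Let's list what touches these cultures. Both genotypes share the array coating, medium changes and solvent, so matched DMSO and handling should cover those. DHPG can oxidise and desensitise its receptors, but the equal synchrony drop tells us both genotypes received an effective stimulus. The intronic loxP sites are shared and should be essentially silent without recombination.

Cre is the ingredient only one group gets. It can damage DNA at cryptic sites, and it arrives with a modified Emx1 locus. To explain our split, that would have to block bursting selectively while sparing the synchrony response. We cannot exclude it, but it is less likely than an effect of the measured halving of p53, and one extra genotype will test it.

We should also check the raw baselines. If Cre-positive cultures already burst near their maximum, they could not increase further. Nothing given suggests that, and our pretreatment recordings will settle it.

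Our best explanation is that group I mGluR activation has two separable effects. Increased bursting needs full p53 dosage in the Emx1 lineage, whereas desynchronisation either bypasses p53 or manages with half. Heterozygotes cannot distinguish those last two possibilities.

Next, we would reduce p53 in established wild-type neurons and restore it to normal levels in Cre-positive cultures, then repeat the DHPG recordings alongside Emx1-Cre cultures with no floxed allele. We expect knockdown to blunt the burst increase, rescue to restore it and Cre alone to behave like controls. Deeper depletion would show whether the synchrony response needs p53 at all.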